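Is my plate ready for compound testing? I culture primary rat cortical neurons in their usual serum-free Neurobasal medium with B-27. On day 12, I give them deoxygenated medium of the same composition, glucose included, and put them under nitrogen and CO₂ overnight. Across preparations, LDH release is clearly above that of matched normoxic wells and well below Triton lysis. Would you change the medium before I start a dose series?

No, you can keep it. The medium becomes a concern when dividing neuroblastoma cells, normally grown in serum, lose that serum for a hypoxic exposure with glucose. They may then escape most of the damage, probably because they use less ATP making protein. Even that finding rests on a single line, and other cell types give mixed results, so each culture needs its own check.

You have primary neurons in their normal supplemented medium. They do not divide, no serum is being withdrawn, and your controls already show a usable injury. Adding serum would change a working model and could encourage glial growth.

Add compound or vehicle at the medium change, and give the normoxic wells the same handling. Include cell-free blanks and separate Triton-lysed wells for each condition. Percent release is 100 × (sample − blank)/(maximum − blank). Compare each dose with the hypoxic vehicle across independent preparations, confirming in every run that the vehicle wells still show clear but incomplete damage.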